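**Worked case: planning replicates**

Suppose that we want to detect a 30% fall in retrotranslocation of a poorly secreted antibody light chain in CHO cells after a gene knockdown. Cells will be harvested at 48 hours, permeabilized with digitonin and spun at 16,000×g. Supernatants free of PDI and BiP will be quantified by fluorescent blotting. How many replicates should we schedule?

Replicate numbers depend on what the signal contains, and this one treats everything left unpelleted as a single compartment. When a method cannot separate neighbours, one is credited with the other's contents. In microscopy, protein on the rim of a clathrin-coated pit can seem to belong to an adjacent pit, a caveola, until clathrin gets its own label.

The unlabelled neighbours here would be transport vesicles. If they supplied half the band and were unaffected by knockdown, a 30% fall would read as 15%. At the same scatter, that needs roughly four times the replicates and still gives the wrong size.

In 293T cells, such supernatants retain vesicles despite clean PDI and BiP blots, so they give only an upper bound on free protein extracted. Check CHO cells in a pilot. Titrate digitonin, respin at 100,000×g for 30 minutes, and confirm removal of the vesicle marker ERGIC-53. Test both supernatants with detergent-free trypsin, which should digest only unenclosed chain. Then choose the replicate number from the scatter of the cleared signal.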